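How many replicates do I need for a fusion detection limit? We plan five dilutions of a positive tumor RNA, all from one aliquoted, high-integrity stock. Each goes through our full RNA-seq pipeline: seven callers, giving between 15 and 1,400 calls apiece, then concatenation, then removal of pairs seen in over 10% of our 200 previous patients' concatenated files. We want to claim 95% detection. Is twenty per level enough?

Most people would ask about RNA quality varying between replicates, but your single intact stock covers that.

Look instead at the step that treats "somebody reported it" as "it was there". With reporters this uneven, such a history is largely a record of the noisiest one's habits, and using it to exclude things gives that reporter a veto over the rest.

If your 1,400-call program often invents your control's gene pair in other patients, the pipeline will delete it at every dilution, even when all seven detect it. That would look like poor sensitivity, and no number of replicates would cure it.

Before sizing the experiment, rebuild the filter so that caller support is retained and agreement comes ahead of frequency. Start with three of seven votes within a sample, both for new calls and for counting previous patients. Apply 10% to that consensus frequency, assuming your commonest driver is comfortably rarer. Where just one caller reports a pair frequently, discount its vote and examine the remaining support.

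Then pilot one dilution series, with the control's donor excluded from the table and any known-fusion rescue switched off. Note which step loses the fusion. It should fade through dwindling reads or votes, and never at the recurrence step. Put your twenty replicates at the levels around that point.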